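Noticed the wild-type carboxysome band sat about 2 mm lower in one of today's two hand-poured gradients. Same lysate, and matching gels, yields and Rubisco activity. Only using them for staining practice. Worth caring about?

No, go ahead and use them. A 2 mm shift is ordinary variation between hand-poured gradients, since small differences in layer volume or mixing at the interfaces will move a band that far. With the same lysate and matching gels, yields and activity, you have no reason to think the particles differ. Just collect each band where it sits, and pool them if you'd like one uniform stock.

Assuming you're practising negative staining, leftover sucrose will matter much more, because it gives patchy stain and poor contrast. Dialyse it out, or dilute several-fold in your usual buffer, pellet at about 50,000 × g for 30 minutes and resuspend gently. For a quick look, a few extra washes on the grid are often enough.

A good starting point is 3 to 5 µL at roughly 0.5 mg/mL on a freshly glow-discharged carbon grid for a minute, followed by two or three quick water washes and 30 seconds in 2% uranyl acetate. Blot from the edge, leaving a thin film to dry, and avoid phosphate buffer, which precipitates uranyl stains. Try a couple of dilutions in the same session to find a good particle density. Keep the spare sample at 4 °C, since freezing can damage the shells and make a good stain look bad.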